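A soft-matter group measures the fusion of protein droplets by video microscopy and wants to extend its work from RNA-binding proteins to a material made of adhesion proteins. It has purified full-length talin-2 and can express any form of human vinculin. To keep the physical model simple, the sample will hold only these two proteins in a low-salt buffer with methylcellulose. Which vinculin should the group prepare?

Droplets require a network, so vinculin must both engage closed talin and connect its dimers. The isolated D1 domain binds but gives no droplets, probably because it cannot connect them. Full-length vinculin is therefore needed, and it must be open. Two head–tail contacts close it, and either one suffices to prevent condensation. The familiar N773A/E775A mutant weakens only one. It follows that you should **combine N773A/E775A with the tail substitutions K944Q/R945Q/K1061Q in full-length vinculin**, disrupting both. This requirement is established for low-salt, crowded conditions, so recheck it if you change buffers.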